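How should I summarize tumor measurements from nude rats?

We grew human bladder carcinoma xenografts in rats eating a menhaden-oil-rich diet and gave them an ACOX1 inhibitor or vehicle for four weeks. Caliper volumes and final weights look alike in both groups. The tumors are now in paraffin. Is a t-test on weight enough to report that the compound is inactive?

Calling it inactive could discard a working drug. With dietary fish oil, ACOX1 inhibition can deplete cancer cells while fluid, necrosis and possibly stroma apparently maintain bulk. The evidence is limited and comes from mice, so check your blocks.

Stain at least three levels for pan-keratin and nuclei, locating necrosis on adjacent H&E. Scoring whole sections blind, divide the area of intact, non-necrotic, keratin-positive cancer cells by total tissue area. Multiply by drained weight and compare groups. If you weighed tumors undrained, report the fraction separately, because fluid inflates the product.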